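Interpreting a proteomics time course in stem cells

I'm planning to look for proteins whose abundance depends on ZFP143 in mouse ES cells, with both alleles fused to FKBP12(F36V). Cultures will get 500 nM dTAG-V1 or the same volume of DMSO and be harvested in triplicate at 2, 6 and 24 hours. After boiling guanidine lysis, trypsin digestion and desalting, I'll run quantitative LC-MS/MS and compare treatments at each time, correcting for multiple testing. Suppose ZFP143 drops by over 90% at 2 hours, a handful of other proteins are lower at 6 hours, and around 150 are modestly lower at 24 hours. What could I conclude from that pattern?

Your comparison changes two things at once, ZFP143 and the presence of degrader, so I would first ask whether dTAG-V1 could produce the pattern itself. Its bumped ligand strongly favours the F36V pocket over native FKBP12, and 500 nM is an ordinary, selective dose. It could stabilize HIF by occupying VHL, but that generally takes tens of micromolar of related ligands, roughly a hundredfold more. Off-target degradation would also tend to appear within hours, whereas you see only ZFP143 fall early. Compound stress could develop later, but is unlikely to explain 150 decreases at this dose. Treating parental cells for 24 hours would check this cheaply.

The greater limitation is that proteins respond much more slowly than transcription. ES cells double in roughly 12 to 14 hours, so a stable protein whose synthesis stopped immediately would fall by only about 10% at 2 hours, 25 to 30% at 6 hours and 70% at 24 hours. If synthesis merely halved, those losses would halve too, and an mRNA half-life of several hours would delay them further. A direct target could therefore be undetectable at 6 hours and only modestly lower at 24. Meanwhile, one or two cell cycles allow secondary effects, including slower growth, to develop. Direct and indirect responses will overlap in your last sample.

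You could reasonably conclude that ZFP143 is rapidly depleted and is needed, directly or indirectly, to maintain normal levels of about 150 proteins, assuming it stays depleted throughout. The gradual, modest response is what losing a transcriptional activator should produce. The 6-hour proteins are good candidates for direct targets with short-lived transcripts and proteins, but the later ones are not necessarily indirect. To identify direct targets, look for promoter binding together with reduced nascent transcription at about 2 hours.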